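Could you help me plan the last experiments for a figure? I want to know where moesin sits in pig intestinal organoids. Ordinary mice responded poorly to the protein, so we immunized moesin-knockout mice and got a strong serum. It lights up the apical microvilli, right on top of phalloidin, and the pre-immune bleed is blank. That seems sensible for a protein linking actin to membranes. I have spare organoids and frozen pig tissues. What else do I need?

First find out whether these organoids contain moesin. Its paralog ezrin is abundant in intestinal microvilli, so if moesin is scarce, weak binding to ezrin could supply your whole image. Your mice expressed ezrin and radixin, but tolerance does not reliably prevent antibodies against them. Such antibodies arise during immunization, leaving the pre-immune bleed blank.

1. Blot the organoids beside a moesin-rich pig tissue, such as spleen. Probe for all three proteins with antibodies validated in pig, and do not borrow expression data from mice.
2. Compare amounts using purified standards on each blot, starting at 2–8 ng beside 25 µg of lysate. Test your serum on those standards too.
3. Stain control, moesin-depleted and ezrin-depleted organoids identically, using knockouts or verified knockdowns. Signal that survives moesin removal and disappears with ezrin belongs to ezrin.
4. If the serum cross-reacts, adsorb it against the purified paralog and revalidate it. If moesin is undetectable, choose cells that express it, although a blank blot cannot prove complete absence.

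For now, write only that the serum labels microvilli.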